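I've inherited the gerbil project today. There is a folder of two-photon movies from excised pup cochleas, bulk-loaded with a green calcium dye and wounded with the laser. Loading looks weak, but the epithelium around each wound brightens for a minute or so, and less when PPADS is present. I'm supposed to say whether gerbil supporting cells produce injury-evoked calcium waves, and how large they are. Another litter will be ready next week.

What would these movies look like with no dye? In mice, wounded cochlear epithelium can brighten by itself, probably as ATP makes supporting cells shrink. That takes about a minute too, and PPADS dampens it, so my two reassuring features prove nothing about calcium. The mouse evidence is narrow and I don't know whether gerbils behave alike, which means I have to look.

Next week's priority is therefore sham loading. Cochleas from several pups will get the same solvent and incubation without dye, then the same wound at matching age, turn, depth, power and gain. A single cochlea could miss an intermittent signal.

I'll subtract a quiet background, then the mean of the 30 seconds before wounding. I need that raw difference, because dividing by an almost dark baseline would make the shams look enormous. Loaded and sham tissue both get a second, fresh wound under PPADS, with some left drug-free to check order.

If individual loaded cells clearly outdo the shams, and lose more signal under PPADS, I'll call it calcium. Otherwise I can only report drug-sensitive brightening.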